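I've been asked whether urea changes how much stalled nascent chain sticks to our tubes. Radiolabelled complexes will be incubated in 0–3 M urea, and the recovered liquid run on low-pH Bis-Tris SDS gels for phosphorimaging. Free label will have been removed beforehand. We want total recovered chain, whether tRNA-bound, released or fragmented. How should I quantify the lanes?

Background from unincorporated methionine won't trouble me, as it will already be gone.

These samples will reach the gel with unequal histories, which can affect migration even after denaturation. Specifically, intermediate urea can make peptidyl-tRNA run faster, through an unexplained, tRNA-dependent effect that can be mistaken for cleavage or unfolding. To mislead me, though, it would need my answer to depend on where the signal lies.

I want every form of the chain added together, and a band that slides down its lane contributes the same counts. I'll integrate each whole lane, subtract background, and divide by an equivalent lane of input. The band may well dip, but those totals will stand.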